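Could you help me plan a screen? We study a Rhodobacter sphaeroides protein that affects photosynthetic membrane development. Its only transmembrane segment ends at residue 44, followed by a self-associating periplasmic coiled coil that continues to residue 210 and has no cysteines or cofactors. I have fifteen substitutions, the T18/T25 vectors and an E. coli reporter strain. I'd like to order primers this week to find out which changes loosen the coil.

Design your primers to amplify roughly residues 43–210, and add no export sequence. You want the coil in the cytoplasm, because keeping its anchor can make damaged variants look as positive as wild type. Put each tag at the N-terminus and each substitution in both partners. Establish that the unmutated coil signals well above empty vectors, then look for variants that fade, blotting to exclude degradation. Run full-length versions alongside, but don't let their color cancel a hit. Experience with this design is limited, so check hits through in-cell crosslinking of the intact protein.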